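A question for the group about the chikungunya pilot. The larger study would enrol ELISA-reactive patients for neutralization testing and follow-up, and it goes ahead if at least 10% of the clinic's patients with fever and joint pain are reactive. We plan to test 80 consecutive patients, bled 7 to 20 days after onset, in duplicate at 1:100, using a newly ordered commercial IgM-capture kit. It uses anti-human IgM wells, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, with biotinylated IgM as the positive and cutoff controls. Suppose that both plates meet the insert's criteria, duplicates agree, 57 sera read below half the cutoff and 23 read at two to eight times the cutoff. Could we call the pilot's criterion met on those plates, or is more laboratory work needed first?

We have 23 reactive sera out of 80, or about 29%, with a 95% confidence interval of roughly 20 to 40%. The patients were consecutive and even the lower limit is about twice our threshold, so we need to ask whether something in the assay could have inflated the count severely.

Could the cutoff be misplaced? A low one promotes background to reactivity and a high one loses true positives, but we could move ours almost twofold either way without reclassifying anyone. Concentrated serum can raise background and dilute serum can lose weak responses, yet 1:100 is conventional and the groups separate cleanly. Bleeding very early misses IgM, and bleeding months later lets it wane. Days 7 to 20 lie in the useful window, and any missed early cases would only make our count conservative.

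The controls deserve a closer look, because biotinylated IgM can produce colour without either antigen or detection antibody working. Had every patient been negative, passing controls would have told us little. Here, though, 23 sera give clear signals, which dead reagents would not explain, and 57 stay low, which argues against general stickiness or poor washing. Free biotin in serum should be washed away before streptavidin arrives, and would tend to lower signals anyway.

That leaves reactivity peculiar to individual patients. Rheumatoid factor, heterophile antibodies or anti-biotin IgM could bind the detection antibody, and antibodies to a related alphavirus could bind the antigen. These plates cannot exclude that in any one person. However, we would have to discard 16 of the 23 to fall below 10%, and nothing stated suggests interference on that scale. More fundamentally, our criterion is ELISA reactivity, and finding out how much of it reflects chikungunya infection is what the larger study's neutralization testing is for.

We can confidently call the criterion met on those plates, report 23 of 80 as IgM-reactive, and proceed without further laboratory work.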